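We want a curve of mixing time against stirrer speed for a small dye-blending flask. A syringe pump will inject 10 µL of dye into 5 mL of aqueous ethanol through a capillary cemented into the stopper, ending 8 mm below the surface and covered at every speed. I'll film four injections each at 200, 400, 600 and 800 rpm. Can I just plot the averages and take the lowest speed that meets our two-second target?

Plotting mixing time against speed alone is the usual approach, and it can mislead when drops fall from varying heights, since a few centimetres of fall can matter as much as doubling the speed. Your capillary delivers at the same submerged point in every run, so nothing falls and that problem doesn't arise. Go ahead as planned. Plot the mean and spread of the four times at each setting, and choose the lowest speed that reliably mixes the dye within two seconds.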